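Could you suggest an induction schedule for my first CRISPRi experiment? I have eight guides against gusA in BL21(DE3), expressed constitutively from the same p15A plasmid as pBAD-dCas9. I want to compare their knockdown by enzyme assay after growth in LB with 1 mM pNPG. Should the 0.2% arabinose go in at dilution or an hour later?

Plan on adding none. That much arabinose depresses gusA regardless of the guide, leaving even a matched control too low for useful comparisons. Meanwhile, the dCas9 made without induction can give roughly 100-fold knockdown.

Run your three likeliest guides with pNPG alone, plus a no-guide strain with and without pNPG. Assay washed, permeabilized cells. If pNPG raises the control about a hundredfold and good guides cancel most of that rise, test all eight that way. Turn to very low arabinose doses only if every guide disappoints, and verify that control activity holds.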